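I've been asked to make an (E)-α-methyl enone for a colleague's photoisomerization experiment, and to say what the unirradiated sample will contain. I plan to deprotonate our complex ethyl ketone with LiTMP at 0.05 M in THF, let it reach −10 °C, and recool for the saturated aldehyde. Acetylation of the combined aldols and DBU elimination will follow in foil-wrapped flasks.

Predicting one product means assuming that several intermediates all converge. Yet stereoisomers can take different courses through the same reaction, in which case the way I make them remains visible afterwards.

For my aldols, that points back to the enolate at −10 °C. Its geometry or aggregation may change there, though the cause is unsettled. Sparse precedent puts the outcome near 3:1 E/Z once such enolates pass −30 °C. My colleague would start with plenty of Z and might blame stray light.

I need to set the alkene ratio through enolization temperature, since the elimination can't be trusted to deliver E regardless. I'll give the ketone 30 minutes with 2 equivalents of base at −78 °C, then 20 minutes at −50 °C on an immersed thermocouple, and recool before adding aldehyde. I then expect very little Z, and will hand over the β-vinyl integrals as the dark baseline.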